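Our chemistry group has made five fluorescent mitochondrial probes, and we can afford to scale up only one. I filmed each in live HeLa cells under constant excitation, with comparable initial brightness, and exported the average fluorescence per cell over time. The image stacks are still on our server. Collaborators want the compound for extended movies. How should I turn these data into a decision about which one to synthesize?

The customary choice would be the compound with the flattest per-cell trace, but that can reward poor localization. Probe released from light-stressed mitochondria may keep emitting from the endoplasmic reticulum (ER), propping up the trace or even lifting it. A faster-fading compound could be the better mitochondrial label.

Reopen the stacks before ordering reagents. On a lightly smoothed copy, compute a new Otsu mask for each frame, and use it only while it captures dim mitochondria without ER. On the originals, measure mean mitochondrial intensity M and cell-free background B. Plot M − B as a fraction of its initial value beside your similarly corrected cell traces. Rank compounds by frames to 20% mitochondrial loss and by the final fraction remaining.

Give leakage its own score, (O − B)/(M − B), where O is cytoplasm outside a slightly enlarged mask. Also record when mitochondrial width at half maximum reaches 125% of baseline. Scale up the compound that performs well on all three counts. This masking procedure is not standardized, so make sure the winner survives small threshold adjustments.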